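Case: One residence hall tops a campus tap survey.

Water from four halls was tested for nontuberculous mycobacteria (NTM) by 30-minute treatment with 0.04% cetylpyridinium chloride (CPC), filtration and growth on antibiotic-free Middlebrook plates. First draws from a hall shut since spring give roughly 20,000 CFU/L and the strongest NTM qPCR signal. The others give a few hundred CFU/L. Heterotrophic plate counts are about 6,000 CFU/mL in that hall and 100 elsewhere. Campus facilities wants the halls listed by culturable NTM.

The telling figure is 6,000 heterotrophic CFU/mL. CPC removes only part of such a heavy background, so fewer than one colony in ten may be mycobacterial, against most colonies in the other halls. Strong qPCR cannot vouch for the plates, because a shutdown can encourage NTM and their rivals alike. No firm background threshold exists, so test the colonies directly.

Hold the ranking and warn facilities that the top count may be largely non-NTM. From every sample, take at least 10% of colonies randomly. Keep picking if NTM are scarce, as zero in n leaves room for about 3/n. Use bead-beaten extracts for MALDI-TOF with a mycobacterial library and positive control. Count unmatched isolates and failed subcultures separately, and examine the former by acid-fast stain or sequencing.

Rank on presumptive CFU/L × (NTM isolates ÷ isolates analyzed), calculated sample by sample, and show all three inputs.

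If the shut hall drops, do not declare it clean. Report its culture as compromised beside its qPCR result, then retest several volumes with parallel antibiotic-containing plates, verifying their recovery.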